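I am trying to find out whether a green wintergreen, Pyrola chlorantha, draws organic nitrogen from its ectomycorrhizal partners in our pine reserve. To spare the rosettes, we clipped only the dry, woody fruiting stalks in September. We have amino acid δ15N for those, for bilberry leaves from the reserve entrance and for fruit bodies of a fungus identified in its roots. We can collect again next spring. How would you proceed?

Your woody stalks stand out, because lignified tissue can run a few per mil higher than young growth in both glutamic acid (Glu) and phenylalanine (Phe). Compared with distant bilberry leaves, that could mimic fungal nutrition.

Subtracting Phe from Glu will not rescue the comparison. The fungus raises Glu, and a plant feeding on it can then raise Phe by around 10–20‰, probably through deamination during phenylpropanoid synthesis, while hardly altering Glu. Subtraction erases the signal, so keep the two apart.

1. Next spring, mark replicate plots about 2 m square. In each, collect young, fungus-free wintergreen growth and several autotrophic species, matching organ and stage.
2. Work out ε = wintergreen δ15N − mean δ15N of that plot's autotrophs, once for Glu and once for Phe. Compare each with the scatter among the references.
3. Subtract the fungal value from the wintergreen value for each compound. Your fruit bodies are preferable to colonised roots. Where you have neither, estimate fungal Glu as autotroph Glu + 6.5‰ and fungal Phe as autotroph Phe − 0.7‰, though this adds no independent evidence.
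4. Look for two clearly positive ε values, with Phe rising more than Glu over the fungus. Phe need not lead in the comparison with autotrophs. Fully fungus-fed plants with ectomycorrhizal partners show ε around 15‰, but this is no threshold. Values near zero offer no support, although inorganic nitrogen can dilute the signal.
5. Verify that the fungus has a trophic position of about 2–3, using (Glu − Phe + 8.4)/7.6 + 1. Then see whether bulk δ13C, δ15N and nitrogen concentration agree with your reading.

Treat the outcome as preliminary, since evidence from green plants and measured fungi is sparse. It reveals neither carbon transfer nor degree of dependence, and only tracers can prove nitrogen transfer.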